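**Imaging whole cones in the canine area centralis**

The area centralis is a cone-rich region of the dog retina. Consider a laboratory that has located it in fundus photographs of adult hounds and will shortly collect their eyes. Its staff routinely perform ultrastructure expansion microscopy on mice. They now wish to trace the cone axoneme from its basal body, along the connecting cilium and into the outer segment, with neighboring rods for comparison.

Canine outer segments call for about a hundred times the fixation used in mice. After only 15 minutes in 4% paraformaldehyde (PFA), they emerge torn and irregularly swollen, although tubulin staining may look reassuring.

**Immerse the eyecup, freed of cornea, lens and vitreous, in 4% PFA for 3 hours, then transfer it to 2% PFA for 24 hours.** This improves preservation without detectably limiting expansion or displacing centrin and CEP290.

Afterward, isolate neural retina from 5 mm punches and anchor it overnight at 37°C in 2% acrylamide and 1.4% formaldehyde. Allow 90 minutes in initiator-free monomer, then polymerize with initiators for 45 minutes on ice and an hour at 37°C. Complete 90 minutes of SDS denaturation at 95°C before expanding and labeling.

Judge shape from cone arrestin and rhodopsin staining, with an unexpanded section as the reference. Separately, confirm that the gel diameter has grown about 4.2-fold. Staining may not be equally bright after prolonged fixation, so try weak antibodies on matched tissue under both schedules.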